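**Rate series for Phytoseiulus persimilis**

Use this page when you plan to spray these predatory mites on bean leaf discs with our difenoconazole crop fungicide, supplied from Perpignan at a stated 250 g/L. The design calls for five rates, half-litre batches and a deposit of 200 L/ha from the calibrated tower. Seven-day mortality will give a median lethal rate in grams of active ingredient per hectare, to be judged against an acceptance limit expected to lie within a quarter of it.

1. Arrange an assay of the bottle before dosing. Measured contents of French crop fungicides and insecticides span roughly 25% below to 40% above the label. Tower calibration cannot detect this, and a real deficit understates toxicity while a surplus overstates it.
2. Mix the bottle well and dilute three portions separately, so that the replicates test sampling as well as the instrument.
3. Run them by chromatography against certified difenoconazole, with a further portion spiked with a known amount. The spike measures recovery, which matters because analytical bias is one possible source of a gap.
4. If recovery or agreement is poor, fix the procedure and repeat. A faulty correction would distort every rate.
5. Retain 250 g/L if the result matches within assay uncertainty, since such a difference cannot be told from measurement error. Otherwise take the measured content, and record both so that readers can convert.
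6. Calculate millilitres of product as 1000 × rate (g/ha) × batch volume (L) ÷ [deposit (L/ha) × content (g/L)]. Prepare every batch using the content chosen in step 5.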